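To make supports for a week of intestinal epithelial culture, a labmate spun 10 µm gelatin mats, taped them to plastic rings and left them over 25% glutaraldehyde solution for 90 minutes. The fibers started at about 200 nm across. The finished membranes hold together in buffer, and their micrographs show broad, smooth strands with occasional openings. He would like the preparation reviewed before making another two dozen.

Images like these arise when gelatin takes up water from the vapor above aqueous glutaraldehyde, so that neighboring fibers swell and merge. Rings do nothing about that humidity, and weaker solutions leave membranes that dissolve within about a day.

He should remake the mats on a sacrificial layer. Electrospin 10% w/v polyvinylpyrrolidone (PVP, 1.3 MDa) in ethanol to about 175 µm, add the gelatin directly onto it, and store the pair desiccated. Give the intact pair the same vapor treatment in a fume hood. The PVP slumps into a film without engulfing the gelatin, which retains its fiber diameter, probably because the PVP draws off moisture.

That film is brittle but carries the membrane into the insert. Clamp it dry, with gelatin facing the cells, and only then immerse it to remove the PVP. Follow with four hours in 2 M glycine, two buffered saline washes and equilibration in medium.

How much the layer helps is not established. Before scaling up, he should compare fiber widths in backed and bare mats treated alike.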